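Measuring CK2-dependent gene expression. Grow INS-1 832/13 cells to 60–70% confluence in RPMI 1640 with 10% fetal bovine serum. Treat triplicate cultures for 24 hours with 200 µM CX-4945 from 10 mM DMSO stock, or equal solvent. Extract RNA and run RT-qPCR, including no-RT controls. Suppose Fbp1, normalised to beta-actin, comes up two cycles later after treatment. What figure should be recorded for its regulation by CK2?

A normalised delay of two cycles corresponds to about fourfold less Fbp1 RNA, assuming efficient amplification and stable beta-actin. Attributing that change to CK2 requires the treatment to be reasonably selective.

CX-4945 inhibits cellular CK2 at roughly 1 to 20 µM, so 200 µM is at least ten times the usual dose. It also potently inhibits CLK and DYRK kinases, which affect splicing and transcription, and DYRK1A is an important regulator in beta cells. Serum binding will not restore selectivity at this concentration, so these targets would be substantially inhibited too.

Toxicity is also likely after 24 hours at this dose. Stressed or apoptotic cells can easily shift a transcript fourfold, and beta-actin may itself change. The stock dilution adds 2% DMSO, which is stressful to these cells. The solvent control matches that exposure but cannot correct for its interaction with the drug.

No figure should be recorded for regulation by CK2. The observation can be recorded as Fbp1/beta-actin at about 0.25 of vehicle after 200 µM CX-4945 in 2% DMSO, with the cause unassigned. A CK2 estimate requires repeating at roughly 1 to 10 µM with no more than 0.1% DMSO, checking viability and Akt Ser129 phosphorylation, and confirming with CK2 knockdown or SGC-CK2-1.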